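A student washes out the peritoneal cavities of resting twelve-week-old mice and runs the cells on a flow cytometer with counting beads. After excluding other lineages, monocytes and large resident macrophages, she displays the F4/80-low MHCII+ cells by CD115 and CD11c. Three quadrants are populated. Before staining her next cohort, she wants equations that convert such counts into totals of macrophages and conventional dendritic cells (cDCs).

Add an intracellular RELMα stain after cold surface staining, fixation and permeabilization, and use it to divide the CD115+ CD11c+ quadrant.

The reason lies in how the quadrants fill. CCR2-dependent monocytes supply the A cells that are CD115+ CD11c−. The Flt3L-dependent cDC lineage supplies the B cells in the CD115− CD11c+ quadrant. Both sources feed the D double positives, so CD115 cannot reveal their origin. Neither CD64 nor CD206 resolves this mixture, but its CCR2-dependent members express RELMα.

Let p be the fraction of double positives above a RELMα threshold set with an identically processed fluorescence-minus-one control. The quadrant then contains about pD macrophages and (1 − p)D cDCs, which gives two totals.

Macrophages = A + pD.

cDCs = B + (1 − p)D.

Gating on CD115 alone amounts to assuming p = 1, and it transfers (1 − p)D cells to the wrong lineage. Measure p in each animal.

The cDC assignment is a population-level inference from limited steady-state evidence. Testing Flt3L or CCR2 dependence can check it in your own mice.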